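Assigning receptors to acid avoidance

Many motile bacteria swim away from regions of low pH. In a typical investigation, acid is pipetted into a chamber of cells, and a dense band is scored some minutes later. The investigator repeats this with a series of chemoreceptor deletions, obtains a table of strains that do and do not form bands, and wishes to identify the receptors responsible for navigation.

Navigation should be measured while background pH remains constant. A pipetted dose can lower the whole chamber by about two pH units, so bandless mutants may retain normal gradient sensing. Complementation, salt and buffer controls all leave this ambiguity intact.

Instead, maintain a point source of acid with a microinjection needle, starting near 0.4 picoliters per minute. Film the first 10–30 seconds and express nearby swimmers as a percentage of their starting number. Compare single and multiple deletions, because escape may disappear only when overlapping receptors are removed together.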